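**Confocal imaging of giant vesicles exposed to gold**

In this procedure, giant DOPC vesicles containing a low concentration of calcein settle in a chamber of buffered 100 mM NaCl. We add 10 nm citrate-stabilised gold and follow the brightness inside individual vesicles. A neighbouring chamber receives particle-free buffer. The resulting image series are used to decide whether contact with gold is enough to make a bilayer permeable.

Run a second pair of chambers with sucrose replacing NaCl before attributing dye loss to gold alone. This gold can make phosphocholine membranes leak in saline while leaving them sealed in low salt. Vesicles that stay bright in saline without gold cannot reveal an effect that needs both.

1. **Match the baths.** Use identical dilute buffer and pH, and adjust both media to the measured osmolarity of the filling solution. An osmotic mismatch can itself cause leakage.
2. **Divide one vesicle batch among four chambers.** Image each medium with and without gold at a fixed particle-to-lipid ratio. Vesicles may settle poorly in sucrose, so locate them before starting.
3. **Keep illumination and timing identical.** Each blank then accounts for bleaching and spontaneous loss in its own medium. Check free calcein with gold, because quenching could resemble escape.
4. **Finish with Triton.** This defines complete release. Calculate percentage release as 100 × (Fblank − F)/(Fblank − FTriton), where F is interior brightness with gold, Fblank is the time-matched control and FTriton is the brightness remaining after lysis. Express each relative to starting brightness to allow for uneven loading.
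5. **Repeat without either osmolyte.** This tests whether sucrose protects the membrane. Include a blank for osmotic leakage, and prepare vesicles in dilute buffer if they burst.
6. **Measure binding and aggregation in each medium.** Use electron microscopy, light scattering and the plasmon absorption peak, since a vesicle can carry gold and remain bright.
7. **Report the medium with the result.** Loss confined to NaCl is salt-dependent leakage, which remains physiologically relevant. Loss in both media means that added salt is unnecessary.

Direct evidence for the salt effect is limited to much smaller vesicles, one particle size and one salt concentration. Use these chambers to establish how far it holds for your preparation.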